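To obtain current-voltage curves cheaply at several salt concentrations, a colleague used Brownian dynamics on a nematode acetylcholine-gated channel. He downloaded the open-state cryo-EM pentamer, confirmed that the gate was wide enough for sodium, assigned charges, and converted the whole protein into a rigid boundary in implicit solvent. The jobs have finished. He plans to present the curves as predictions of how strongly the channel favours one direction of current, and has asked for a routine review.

A rigid boundary preserves the deposited geometry even more strictly than backbone restraints do. He has checked the gate, but sodium may arrive chiefly through lateral gaps in the extracellular domain. If that domain is too compact, the calculation can lose most of its inward current and predict rectification that the real channel lacks.

I recommend generating new boundaries from all-atom dynamics in a membrane. Ease off the backbone restraints, keep the agonist weakly tethered, and run about four replicates for a microsecond each without voltage. Minimisation or a short run will miss this slow change. Wait until domain RMSDs, pore hydration and the pore, apical and lateral radii stop drifting. Then take at least two representative, still-open snapshots, chosen before their currents are known.

Repeat the Brownian calculations with each snapshot held rigid, retaining the original curves as controls. Fit the two directions separately and count which entrances the ions use.

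This remedy is unproven for Brownian dynamics and may only partly help. Recordings at both polarities should check any claimed rectification.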